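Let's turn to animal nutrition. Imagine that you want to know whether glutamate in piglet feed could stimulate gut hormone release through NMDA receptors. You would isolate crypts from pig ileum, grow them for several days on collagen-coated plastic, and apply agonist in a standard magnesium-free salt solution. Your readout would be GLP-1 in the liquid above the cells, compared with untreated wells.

Notice that these crypts have to stay stuck to a surface while you take their magnesium away. Established primary gut crypt cultures can let go rapidly when you do that. Whether your pig cells on collagen will do so is something to check, since we can't assume that every preparation and coating behaves alike. We suspect the integrins, which need magnesium to bind matrix, but that cause hasn't been demonstrated.

So what do you do? You take spare wells through the whole assay, some with no magnesium and some with 1.2 millimolar, holding temperature, pH and washing constant. Others stay in warm medium. Count the same fields before and after.

If both buffers lose more than the medium does, fix your handling and repeat. If neither does, confirm viability and secretion and carry on. If only the magnesium-free wells shed, try 1.2, 0.6, 0.3 and 0.1 millimolar, remembering that leftover block can hide a response. GLUTag cells manage without magnesium, but they come from mice. For a question about piglets, keep your crypts and use the lowest level that leaves them attached, alive and secreting normally.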